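## A heavy inoculum can hide a mutant's defect

A bacterial mutant can support mosquito development as well as its parent at the usual inoculum of about 10⁸ CFU/mL, yet yield fewer adults at about 10³ CFU/mL. This happens with the *Escherichia coli* fatty acid degradation mutants ΔfadE and ΔfadH in *Aedes aegypti* larvae. Testing only the high dose would lead you to dismiss a pathway that matters.

The experiments at risk are those that add bacteria to germ-free hosts to ask whether a metabolic gene is needed. The warning sign is a "no effect" result obtained only with a heavy inoculum.

## Why the dose matters

The low-dose deficit comes from disrupting the fatty acid degradation genes. It occurs even when both mutants multiply like the parent and colonise the larvae.

The likely reason for the masking is that the mass of added cells supplies metabolites that compensate for the missing pathway. Alternatively, mutants multiplying from a small inoculum might build up harmful by-products.

## Test at both doses

1. Compare each mutant with its parent at about 10³ CFU/mL as well as 10⁸ CFU/mL, with equal food and uninoculated controls. Include the low dose before investing in finer readouts at the high one.
2. Verify the doses by plating. The exact low dose needed is uncertain, so treat 10³ as a starting point. If the parent fails there, titrate upwards to the lowest dose at which it reliably supports development.
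3. Compare adult yield within each dose. Housing larvae individually and scoring them daily for 14 days is a workable design.
4. Count viable bacteria in the water and in fourth instars, because under some conditions ΔfadE fails to colonise from a small inoculum. If the mutant's counts are reduced, investigate growth or colonisation before crediting the pathway. Confirm hits by complementation.

## Other pathways and hosts

A heavy inoculum does not hide everything. Bacteria that cannot divide still yield fewer adults at 10⁸ CFU/mL.

Masking is established for this one pathway, bacterium and host, on one diet. It may also affect others, so run one apparently dispensable mutant and its parent side by side at both doses, scoring development and bacterial counts. If it falls behind only at the low dose with normal counts, add that dose to your screens.

Do not call a pathway dispensable from a heavy inoculum alone. Make that call only when the low-dose confidence interval also excludes a meaningful loss, and state the doses and diet.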